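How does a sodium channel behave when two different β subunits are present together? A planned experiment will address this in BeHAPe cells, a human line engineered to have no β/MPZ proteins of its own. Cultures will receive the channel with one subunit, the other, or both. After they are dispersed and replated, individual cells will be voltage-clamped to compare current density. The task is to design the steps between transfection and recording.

Current density is current divided by capacitance, and both measurements require a well-sealed single cell. Obtaining single cells requires resuspension. For BeHAPe, resuspension in fresh medium produces blebbed cells that cannot be used, while conditioned medium gives smooth ones. The choice of medium therefore decides whether there will be data.

Can the subunit-bearing groups be exempted? The weakness might reflect the absent proteins or an accidental change elsewhere in the genome, with the accidental change the stronger candidate. Re-expression can leave the blebbing in place, so all three groups need protection.

The steps follow. Culture BeHAPe cells for a week past confluence in serum-supplemented IMDM, sterile-filter the medium, and refrigerate it. Wash, resuspend and replate every group in it. Separate the cells with minimal pipetting, as mechanical shear seems likely to contribute, and select smooth cells at the microscope.

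These measures only partly ease a difficult line. Allow more than a week for the medium, and plan to build up the three groups a few cells at a time.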